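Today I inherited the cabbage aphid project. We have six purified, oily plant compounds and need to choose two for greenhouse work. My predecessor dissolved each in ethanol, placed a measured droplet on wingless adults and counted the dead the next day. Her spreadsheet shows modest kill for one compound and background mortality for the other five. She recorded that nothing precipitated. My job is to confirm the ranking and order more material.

Cabbage aphids are coated in powdery wax, and these droplets contained no surfactant. The lack of precipitate tells me only that the compounds dissolved. They may never have got into the aphids, so her ranking could largely reflect delivery. An error of tenfold or more is possible, enough to make me discard the best candidate.

Before ordering anything or trying stronger solutions, I will repeat her doses in ethanol containing 0.01% Tween-80. I can make that by diluting a 1% (v/v) stock a hundredfold. I will use it for dissolving, for every serial dilution and for the controls, so the surfactant level never changes. Her original preparation will run alongside with its own control. Any compound that works only with Tween was being held back by formulation.

Better spreading and uptake is the likely explanation, but it is unproven, and I am borrowing the concentration from psyllids. I need to see vehicle mortality below 10% in our aphids. Then I will rank the compounds, writing the vehicle beside each LD50.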